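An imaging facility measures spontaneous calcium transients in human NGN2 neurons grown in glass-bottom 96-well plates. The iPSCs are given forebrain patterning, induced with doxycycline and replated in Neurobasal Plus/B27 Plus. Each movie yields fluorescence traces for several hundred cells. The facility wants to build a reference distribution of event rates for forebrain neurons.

Begin with what generates a trace. Firing admits calcium in neurons from any region. If a fraction f of the imaged cells are forebrain neurons, then:

mean event rate = f × forebrain rate + (1 − f) × other rate.

Movies supply only the left side, so collecting more cannot recover the forebrain rate. We must make f large and measure it independently.

Two periods govern f. Cues before induction establish the region, so BMP, MEK and WNT inhibition should run for four to six days, ideally six, ahead of doxycycline. Cues just after induction can still redirect it, and Plus medium at replating steers cells posteriorly. A week later, that same medium has little effect on identity and supports strong activity.

It follows that the facility should replate in standard Neurobasal with retinoid-free B27, wait seven days and then feed with Plus. FOXG1 staining at two weeks estimates f, which should be around 0.8, with similar TBR1 staining and low HOXA1. Seven days is a workable interval rather than a proven optimum, so any other timing needs its own marker check.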